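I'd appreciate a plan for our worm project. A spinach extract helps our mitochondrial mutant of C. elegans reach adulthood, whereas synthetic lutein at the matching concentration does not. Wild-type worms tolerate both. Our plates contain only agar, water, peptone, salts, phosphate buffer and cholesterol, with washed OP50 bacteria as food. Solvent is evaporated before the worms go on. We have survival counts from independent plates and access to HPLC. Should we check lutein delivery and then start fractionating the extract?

Yes, that order makes sense. I read your recipe first because preservatives that stress mitochondria, such as the nipagin in fly food, can conceal a purified supplement's benefit while the natural source still rescues. Such an ingredient would call for testing both strains with and without it. Your plates and bacteria supply none, so proceed as planned.

1. Use HPLC to check the lutein stock and the amount remaining on plates at the end of the assay. Lutein degrades in light and air.
2. Measure lutein in washed, gut-cleared worms fed either preparation. Adjust delivery if the synthetic form gives lower levels.
3. Run a concentration series in both strains, with vehicle and extract controls. Start with at least five plates of 25 newly hatched larvae per condition.
4. Subtract vehicle survival from treated survival, estimating uncertainty across plates.

If lutein reaches comparable internal levels without helping, report that it is insufficient alone under these conditions. Then test extract fractions singly and together, since the activity may require more than one component.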